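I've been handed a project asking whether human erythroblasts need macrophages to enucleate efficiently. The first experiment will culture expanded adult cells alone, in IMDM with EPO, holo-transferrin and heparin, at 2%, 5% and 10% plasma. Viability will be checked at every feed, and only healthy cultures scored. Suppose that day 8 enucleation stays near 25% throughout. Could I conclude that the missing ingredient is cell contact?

Dying cultures would be the obvious worry, but the viability checks cover that. The weak point is arguing by elimination when only a small part of the environment has been varied. A flat response to one additive leaves everything beneath it untested, so the limit may lie there.

Even my richest condition will be mostly IMDM, with salts and nutrients unlike those in circulation. I might believe I had ruled out the fluid, overstate the need for macrophages, and build a co-culture to solve a medium problem.

So I couldn't draw that conclusion. The base can limit enucleation even at 10% plasma. Without any macrophages, human plasma-like medium (HPLM) takes the day 8 figure from about 20–30% to above 50%, and gives more cells. The explanation is unknown and the support is from one laboratory, so I want to see it in our hands.

I'll add paired IMDM and HPLM cultures from three donors, equally seeded, with 2% human serum, 3 U/mL EPO and 500 µg/mL holo-transferrin, fed on days 3 and 6. I'll compare reticulocytes per input cell on day 8, and only then test macrophages in the better base.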